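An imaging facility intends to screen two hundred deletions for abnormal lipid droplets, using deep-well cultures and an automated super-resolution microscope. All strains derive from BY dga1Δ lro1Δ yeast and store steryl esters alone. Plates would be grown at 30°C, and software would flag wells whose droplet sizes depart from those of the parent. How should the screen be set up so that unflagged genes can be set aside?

Start from what produces a flag: a mutant's departure from the parent must exceed the variation among parent wells. An unflagged well is therefore informative only if a real defect would cross that threshold.

In steryl ester-only yeast at 30°C, droplets can be few and small, and even seipin loss can cause only a mild departure. Relevant genes may then stay below the threshold, and lowering it admits more false hits.

It follows that the known defect should be made larger. Growth at 37°C gives more droplets and a pronounced seipin phenotype, with tiny and supersized droplets together. Because these can cancel in a mean, the score must compare whole distributions, in 0.05 µm bins.

Put parent and sei1Δ wells on every plate. Inoculate at OD 0.1 in inositol-free synthetic medium with 20 g/L glucose, shake at 37°C for 24 hours, and check viability before staining. Warming also changes membrane lipids, and its benefit is established only for Sei1 and Ldb16 mutants.

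Set genes aside, as lacking an obvious defect, only from plates whose sei1Δ wells are clearly abnormal.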